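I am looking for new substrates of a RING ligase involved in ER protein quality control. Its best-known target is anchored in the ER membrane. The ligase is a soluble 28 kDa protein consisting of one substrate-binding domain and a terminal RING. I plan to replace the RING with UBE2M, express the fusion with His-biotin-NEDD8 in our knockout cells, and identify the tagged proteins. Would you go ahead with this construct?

Your ligase is small and soluble, so removing its RING already leaves a compact binding domain. Go ahead as planned.

A panel of shorter fragments matters when the ligase itself crosses the membrane several times. There, a fusion retaining the whole architecture can be expressed yet transfer hardly any NEDD8. Yours has no membrane region or extra bulk to remove, and further trimming would risk breaking its only binding domain. The target's anchor does not change this, because soluble fusions can label membrane-anchored proteins.

Run the ordinary pilot with tagged NEDD8 in your knockout cells, taking unfused ligase as the baseline. Verify that the fusion is made, that total conjugates rise and that the known target is modified. Then scale up, purify sequentially on nickel and streptavidin, and submit for mass spectrometry. Unfused UBE2M and a binding-defective fusion will help identify background.

Follow up promising hits using the intact ligase, with endogenous co-immunoprecipitation, purified-protein binding and denaturing ubiquitination assays at altered ligase levels.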